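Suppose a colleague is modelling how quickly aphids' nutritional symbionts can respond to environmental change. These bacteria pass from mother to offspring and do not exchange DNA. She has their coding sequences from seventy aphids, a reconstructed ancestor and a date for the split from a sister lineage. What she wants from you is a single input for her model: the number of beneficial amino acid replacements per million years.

Her rate depends on the adaptive count, a = kA − kS × PA/(PS + 1). Here k is divergence and P is polymorphism, non-synonymous (A) or synonymous (S). Without recombination, sweeps also fix mildly harmful passengers. High-frequency variants reveal this, so counting only derived frequencies of 15–75% tends to make her model too optimistic.

Diagnose before dividing by time. If PA/(PS + 1) is clearly greater below 15% than within that window, and the window's estimate is positive, count everything unfixed from 15% upward. Keep 15–75% if competing beneficial mutations dominate. If background selection dominates, both windows can fall far short.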